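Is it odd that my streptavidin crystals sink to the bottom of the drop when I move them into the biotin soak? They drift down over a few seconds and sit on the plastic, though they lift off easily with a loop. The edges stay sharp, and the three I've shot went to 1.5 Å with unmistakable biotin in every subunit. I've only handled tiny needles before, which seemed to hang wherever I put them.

No, sinking is normal. Protein crystals are usually denser than their mother liquor, and larger ones settle much faster. Your tiny needles had so much drag for their weight that they only seemed to hang still.

Sharp edges, easy lifting and 1.5 Å data with biotin in every subunit mean the soak is working well, so keep it as it is. To make fishing easier, sweep the loop gently beside a crystal to waft it off the plastic, then catch it from below as it falls, using a loop just slightly larger than the crystal.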